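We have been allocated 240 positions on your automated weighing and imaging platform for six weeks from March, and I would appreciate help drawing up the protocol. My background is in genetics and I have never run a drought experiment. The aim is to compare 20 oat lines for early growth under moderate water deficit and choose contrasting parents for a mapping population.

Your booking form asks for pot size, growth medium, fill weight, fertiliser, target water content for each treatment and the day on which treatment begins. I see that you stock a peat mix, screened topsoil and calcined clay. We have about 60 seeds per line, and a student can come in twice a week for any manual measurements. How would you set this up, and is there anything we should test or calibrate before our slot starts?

I would run 20 lines at two water levels in six randomised blocks, with one plant per pot and each line's two treatments side by side.

On the form, put 3 L pots of screened topsoil, which dries more predictably than peat. Fill to about 3.0 kg dry equivalent in 2.5 L, packed identically. Mix in a complete fertiliser supplying about 100 mg N per kg, so feeding is independent of watering. Set controls at 80% of the water held by a drained pot and the deficit provisionally at 45%, starting on day 10 after transplanting. Calcined clay is better if you want clean roots or the topsoil sets hard, but needs more careful feeding.

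Chill 24 seeds per line on moist paper at 4°C for four days, germinate them, and transplant 12 uniform seedlings on day one. Aim for 20/15°C with 16 hours of light. Cover the soil with a fixed weight of plastic beads to limit evaporation, then image and water to weight daily. Start the deficit pots at about 65%, because small seedlings dry soil slowly.

Beforehand, oven dry soil samples at 105°C and weigh five pots after saturation and 48 hours of covered drainage. Each target weight is then hardware and beads plus dry soil plus target water. Most importantly, run a four week pilot with a spare variety at 80, 55, 45 and 35%, including unplanted pots to measure evaporation. Choose the level that cuts shoot weight by about 30% without wilting.

Even loose soil can harden enough on drying to stunt wheat, and possibly oats, so your ranking could partly reflect sensitivity to hard soil. Pilot calcined clay too, and check the pots with a small penetrometer. If the drier topsoil reaches roughly 0.75 MPa or its roots thicken, use the clay to target water shortage itself, or keep the topsoil and call the trait sensitivity to soil drying.

Have the student record leaf length, tillers and growth stage, and arrange extra help to harvest all shoots for dry weight, which calibrates the images. Choose parents on both growth under deficit and growth relative to controls, since small lines can look tolerant simply by using less water. Favour pairs with similar development, and retest the best and worst three with your remaining seed before committing to a population.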